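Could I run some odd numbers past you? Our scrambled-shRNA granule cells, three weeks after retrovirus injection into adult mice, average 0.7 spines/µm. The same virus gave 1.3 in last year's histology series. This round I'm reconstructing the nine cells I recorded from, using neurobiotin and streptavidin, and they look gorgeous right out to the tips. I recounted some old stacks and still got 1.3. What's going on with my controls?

My best bet is the preparation. Young granule cells patched and filled in slices can show little more than half the spine density of perfused ones, even with a gorgeous arbor, so 0.7 is plausible for normal controls. New spines may retract during slicing or filling, though the responsible step is uncertain. Your recount makes scoring drift unlikely.

Next comes detection, since a fill can reach the tips yet show thin spines poorly. Then there's sampling: spines rise steeply around three weeks, so nine slightly younger or less mature cells could run low. Check the exact intervals, dendritic layer and imaging settings.

The quickest test is to immunostain your recorded slices for the viral reporter. Count both channels on the filled dendrites, then unpatched labeled neighbors at similar depth, blind where possible.

If the reporter reveals extra spines on the same dendrite, it's detection, so count that channel. If only the neighbors reach 1.3, suspect patching or which cells you chose. Try shorter recordings, check internal osmolarity, withdraw gently and fix immediately. If everything is near 0.7, perfuse two or three injected littermates at the same interval to separate slice effects from a cohort or virus batch difference.

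For the knockdown comparison, I'd take spine density from perfused animals, or a hemisphere fixed at dissection, with mouse as the unit. Keep these nine for relating structure to physiology, and compare them only with knockdown cells handled identically. The knockdown-to-control ratio should carry between preparations better than absolute densities, but check that it agrees.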